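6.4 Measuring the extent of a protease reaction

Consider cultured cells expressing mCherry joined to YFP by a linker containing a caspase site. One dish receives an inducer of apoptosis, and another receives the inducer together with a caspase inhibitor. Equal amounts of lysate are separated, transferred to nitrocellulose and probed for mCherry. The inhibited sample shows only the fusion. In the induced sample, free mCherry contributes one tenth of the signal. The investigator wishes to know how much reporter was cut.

The answer is 10% only if a molecule gives the same signal before and after cleavage. Free mCherry can fall far short of this, making the estimate five- to ninefold too low. Sharp bands and an unsaturated exposure offer no protection.

Begin by probing the same lysates with anti-GFP to detect the YFP half. For each antibody, compute P/(P + U), where P is the product signal and U is the uncleaved signal. A discrepancy reveals bias. Next compute 1 − U(induced)/U(inhibited), which compares the fusion with itself, although it also counts degradation and is imprecise when cleavage is slight.

Where possible, include equal amounts of fully cleaved and uncleaved reporter on the membrane. Then k = P(fully cleaved)/U(uncleaved), and the corrected fraction is P/(P + kU). If k were 0.1, the apparent 10% would become 53%. Confirm the answer without transfer, using FRET loss scaled between uncleaved and fully cleaved controls.

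The effect rests on limited evidence, and k must be determined locally. Until then, report the ratio as a share of signal and state that cleavage may be much greater.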